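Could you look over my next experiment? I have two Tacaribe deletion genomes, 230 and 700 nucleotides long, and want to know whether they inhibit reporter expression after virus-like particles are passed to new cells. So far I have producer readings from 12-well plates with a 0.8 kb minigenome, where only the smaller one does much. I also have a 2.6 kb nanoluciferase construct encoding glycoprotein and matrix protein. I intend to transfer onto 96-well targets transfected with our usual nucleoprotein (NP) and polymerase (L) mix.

Make untransfected targets your main readout. Your usual mix will raise the counts, but it can largely erase the inhibition even when less minigenome was packaged. Deletion genomes probably compete for scarce NP and L, and supplying more relieves that competition.

1. Switch to the 2.6 kb construct, which is closer to natural segment length. A short minigenome can miss inhibition by something the size of your 700-nucleotide genome.
2. Titrate minigenome, NP and L in producers. Use enough minigenome for a strong signal, and confirm that halving both NP and L clearly lowers it.
3. Prepare producers with each deletion genome, with neither, and without L. Collect supernatants at 72 hours.
4. Split each supernatant between targets given no plasmids and targets given NP and L. Read nanoluciferase 72 hours later.
5. In untransfected targets, verify that the control without a deletion genome is well above the no-L background and drops when you dilute the supernatant.
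6. Within each target set, divide the signal with each deletion genome by the signal with neither. A ratio below one in untransfected cells shows carryover. If it is near one with helpers, they are masking it.
7. Quantify minigenome and deletion genome RNA in the released particles. Dimmer targets could reflect reduced delivery, continued competition or both, and separating these takes another transfer with matched minigenome input.

If you cannot get enough signal without helpers, scale their doses to well area, titrate them, and repeat the dilution check before believing a negative. Your target wells have roughly a twelfth of the area of your producer wells, so even half the DNA means about six times the dose per area.

The evidence for masking is narrow, competition is unproven, and lower helper doses are untested. Keep both target sets in your repeats to see how your system behaves.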